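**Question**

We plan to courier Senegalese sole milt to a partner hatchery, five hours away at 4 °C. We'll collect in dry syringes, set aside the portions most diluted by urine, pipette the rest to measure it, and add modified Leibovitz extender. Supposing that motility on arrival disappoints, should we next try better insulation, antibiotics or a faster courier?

**Best answer**

All three act after an earlier stretch in which the sample has no protection. Material can keep deteriorating until it is stabilised, and later care preserves only what remains. Food analysts see this with metronidazole residues, which fade in refrigerated eggs for unknown reasons. Freezing the eggs weeks later brings nothing back.

Your unprotected stretch is the sorting and pipetting. Even clean-looking sole milt is likely to contain urine, which probably activates sperm too soon. A few minutes undiluted reduces both motility and keeping time, so you could blame the courier for damage done beside the tank.

Change collection first, ideally before any shipment. Have four times the expected milt volume of extender already in the syringe, say 200 µL for 50 µL. Draw each drop directly into it, urine and all, and skip the sorting. Get the volume by subtraction, top up to 4:1 and chill. Some decline over five hours is still likely, so check motility at dispatch and arrival, and have the milt used promptly.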